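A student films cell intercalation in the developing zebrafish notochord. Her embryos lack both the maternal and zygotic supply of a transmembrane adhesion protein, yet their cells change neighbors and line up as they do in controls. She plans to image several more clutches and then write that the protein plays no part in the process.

**Would more clutches justify her conclusion?**

No. Competing contacts can depend on relative adhesion, which may stay balanced when every cell lacks the protein.

**What should she do instead?**

She should make mosaics by transplanting labeled mutant cells into wild-type hosts, then record the genotypes of intercalating cells and their surrounding neighbors.

**How should she score them?**

She should calculate failure fractions separately for mutant cells losing contact, gaining contact or surrounding the group, distinguishing one mutant partner from two. Each class is compared with fully wild-type and fully mutant groups, because pooling dilutes position-specific defects.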